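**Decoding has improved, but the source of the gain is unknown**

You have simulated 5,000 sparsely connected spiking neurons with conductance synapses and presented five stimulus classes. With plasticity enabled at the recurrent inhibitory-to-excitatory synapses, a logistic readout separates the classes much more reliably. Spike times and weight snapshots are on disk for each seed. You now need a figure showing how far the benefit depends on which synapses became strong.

Build a random, never-trained network at the trained network's final excitation/inhibition balance, and make it your main comparison. Stronger inhibition can by itself produce nearly the full benefit. A shuffle is a poor substitute because it separates neurons from the inhibition tailored to their drive and may wreck otherwise useful dynamics.

1. **Quantify the balance.** For the first and last snapshots, evaluate g = (G_I × τ_I × |V_rest − V_I|) / (G_E × τ_E × |V_rest − V_E|). Use mean peak conductances, including weights, for G and synaptic decay constants for τ. The voltages are the resting potential and the inhibitory and excitatory reversal potentials.

2. **Create the control.** Sample the original weight distribution and apply the factor g_trained/g_initial to inhibition. Avoid the final histogram, which would effectively give you a shuffle. Leave stimuli as they were and turn learning off.

3. **Inspect stimulus-driven activity.** The control should resemble the trained network in firing rate, interspike interval variability, pairwise correlation, and variance along the top principal components. If it does not, scan g and select on those statistics, without consulting accuracy.

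4. **Diagnose the shuffle separately.** Reassign trained weights within connection types and take the same measurements.

5. **Score all four conditions.** Give the frozen initial, trained, matched, and shuffled networks their own newly fitted readouts. Plot held-out accuracy and report F = (trained − matched) / (trained − initial), with uncertainty across seeds.

When F is around zero, balance accounts for the gain, and a shuffled collapse means only that the learned values need their arrangement. Shuffled accuracy below the initial level is a warning of such damage. When F stays above zero despite similar dynamics, learned structure probably contributes.

This approach has been examined in few settings, and ceiling performance can hide differences. Rerun it with noisier stimuli or a task requiring sequence memory.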